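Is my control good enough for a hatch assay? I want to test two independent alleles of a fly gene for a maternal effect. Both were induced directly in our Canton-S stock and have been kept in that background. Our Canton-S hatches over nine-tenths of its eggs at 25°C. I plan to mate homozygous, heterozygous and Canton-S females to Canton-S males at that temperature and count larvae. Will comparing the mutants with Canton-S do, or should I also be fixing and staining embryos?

Compare the mutants directly with Canton-S, as you planned. You do not need stained embryos to establish a hatching deficit here.

Extra work becomes necessary when a screen's parent has poor hatching of its own. A Zuker *bw; st* stock, for instance, hatches about half its eggs, while partly outcrossed mutant/TM6 females hatch more than four-fifths. The mutant then has two apparent deficits about 30 points apart. In that situation you would stage timed embryos and compare them both with and without eggs that have not completed cycle 1.

Your alleles were made and kept in a stock that hatches over nine-tenths of its eggs at your assay temperature. Canton-S is therefore both the matched background and a normal baseline.

1. Collect virgin females of each genotype and match them for age and rearing conditions. Keep the heterozygotes in the design, since they cost little.
2. Mate them all to Canton-S males at 25°C. Every embryo then receives a normal paternal allele, which helps distinguish a maternal effect from a recessive zygotic one.
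3. Collect 300 to 400 eggs per genotype over several collections, running the genotypes side by side.
4. Keep the plates moist at 25°C and score hatched and unhatched eggs after 48 hours. Empty eggshells are easier to count than wandering larvae.
5. Calculate hatched eggs divided by total eggs for each collection, and look over the two controls as a routine check.
6. Subtract each mutant's percentage from the Canton-S percentage. Give a confidence interval that reflects variation among collections.

If both alleles reduce hatching, the gene is very likely responsible, and a rescuing transgene is the way to confirm it. Staging can come later if you become interested in when the embryos fail. For the present question, count all the eggs and report the deficit against Canton-S.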